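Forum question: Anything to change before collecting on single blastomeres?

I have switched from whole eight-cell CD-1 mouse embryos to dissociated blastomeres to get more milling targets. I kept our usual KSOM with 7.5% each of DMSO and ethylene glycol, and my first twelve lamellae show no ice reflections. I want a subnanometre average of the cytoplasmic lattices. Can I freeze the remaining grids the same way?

Best answer: Drop to 2.33% of each first. Your recipe suits an 80 µm embryo and supplies about three times what a 35 µm blastomere needs. The extra cryoprotectant makes protein stand out less from solvent, so particles align less accurately even though the ice looks perfect. Don't go down to 1.75%, which leaves vitrification incomplete.

Remove the zona with about 10 seconds in acidic Tyrode's and wash five times in KSOM. Give the embryos up to 2 minutes at 37°C in PBS with 0.5% trypsin and 1 mM EDTA. Rinse five times in PBS with 4% BSA and 0.5 mM EDTA, and separate them there with a 50 µm pipette.

Incubate in KSOM with 1.75% of each agent, then 2.33%, for 3 minutes apiece. Put well-separated cells in 2–3 µL on glow-discharged 200-mesh gold R2/2 grids. Blot for about 6 seconds at 25°C and 95% humidity, and plunge into ethane, ideally within ten minutes of starting.

Freezers differ, so try doses on either side and keep the lowest that consistently vitrifies.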